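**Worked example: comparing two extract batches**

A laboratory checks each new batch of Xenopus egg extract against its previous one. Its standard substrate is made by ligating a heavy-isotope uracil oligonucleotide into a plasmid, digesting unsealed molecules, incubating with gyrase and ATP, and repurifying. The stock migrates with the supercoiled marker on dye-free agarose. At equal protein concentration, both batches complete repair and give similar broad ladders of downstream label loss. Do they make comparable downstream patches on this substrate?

Patch measurements in egg extract can mislead when a plasmid is used directly after ligation. Such circles are relaxed and can conceal most synthesis beyond two nucleotides. Here, however, the preparation included gyrase, and the gel shows that the stock is supercoiled. That source of underestimation is absent, and the ordinary comparison can proceed.

First convert each negative-ion electrospray peak to a mass, using mass = charge × (m/z + 1.008). Assign the products by adding 14 Da for the replacement of uracil with thymine and subtracting about 15 Da for each fully labeled purine replaced. Next, divide each product's peak height by the total for all repair products in that spectrum. Treat the product that has lost every label as a minimum length.

Finally, compare the fractions at each length. If the batches differ by no more than repeat reactions of one batch do, accept them as comparable. No further substrate preparation is needed. Record that the comparison describes downstream replacement on supercoiled DNA, along with the sequence and protein concentration used.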